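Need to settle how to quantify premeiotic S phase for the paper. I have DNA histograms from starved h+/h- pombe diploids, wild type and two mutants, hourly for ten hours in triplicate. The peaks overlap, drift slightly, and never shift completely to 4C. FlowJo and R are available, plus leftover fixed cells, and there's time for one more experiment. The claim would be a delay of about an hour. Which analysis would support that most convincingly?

I would compare the time to half-maximal replication, calculated separately for each culture, and spend the last experiment on denser sampling. Hourly points can reveal a one-hour shift, but leave it heavily dependent on interpolation.

Gate singlets consistently in FlowJo and export linear values to R. Fit a constrained mixture of 2C, S and 4C components, allowing small shifts in position while keeping the peak ratio and CVs shared. Plot the replicated fraction against time and fit a sigmoid with a free baseline and plateau, since some cells never enter meiosis. Exclude early starvation divisions and late sporulating samples. Report midpoint differences with 95% confidence intervals, using cultures as replicates, day as a block and Dunnett's comparisons. Report plateaus separately, and don't read a low one as a replication block. Standard h+/h- diploids include cells that express only one mating type and stay at 2C or mate, which can also skew midpoints.

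If the mixture fits are unstable, use mean DNA signal normalized to the 2C position. Agreement between both methods is reassuring.

For the experiment, run all three strains together in triplicate, sampling every 20 minutes across S phase, with enough later points to define the plateau. First restain some leftover cells in one batch at equal density, which may reduce the drift, and look for zygotes. If time allows, rebuild the diploids from nonswitching mat1-P H1Δ17 and mat1-M H1Δ17 parents, selecting for a different antibiotic marker linked to each allele. This improves uniformity without guaranteeing synchrony. Otherwise, use fresh, independent diploids.

Also score horsetail nuclei and meiotic divisions by DAPI, and ideally an early meiotic transcript. If induction is equally late, the claim is delayed meiotic entry rather than a replication defect.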